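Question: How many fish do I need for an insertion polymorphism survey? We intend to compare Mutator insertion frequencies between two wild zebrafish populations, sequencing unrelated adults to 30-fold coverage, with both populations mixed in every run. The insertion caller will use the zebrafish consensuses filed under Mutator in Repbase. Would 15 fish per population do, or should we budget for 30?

Best answer: Unequal detection between populations would be the standard worry, and your matched depth and mixed runs take care of it. Before choosing a sample size, though, notice that every fish will be scored against the same previously named sequences.

Replication averages away errors that vary among samples. An error in a shared reference is identical in all of them, so more samples only make you more confident of a misdescribed result.

Your caller will report anything matching those consensuses as Mutator, yet the zebrafish entries lack the transposase evidence for that assignment. The polymorphisms might be real, but you could sequence 60 fish and have nothing defensible to say about Mutator.

So establish which families carry a Mutator catalytic domain before ordering any sequencing. Pull the consensuses from your release, translate all six frames, and compare them with trusted Mutator, hAT and P proteins that don't derive from those entries. Require the DDE triad and its flanking motifs to fit a curated alignment. Hold back some divergent, genuine Mutator elements as controls, which should pass. Also run tBLASTn on the assembly with a transposase from each known clade, and vet any new families in the same way.

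If some families survive, base the power calculation on their insertions alone. If none does, the Mutator result is "none confirmed" at either sample size, and you should choose a verified family before budgeting for fish.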